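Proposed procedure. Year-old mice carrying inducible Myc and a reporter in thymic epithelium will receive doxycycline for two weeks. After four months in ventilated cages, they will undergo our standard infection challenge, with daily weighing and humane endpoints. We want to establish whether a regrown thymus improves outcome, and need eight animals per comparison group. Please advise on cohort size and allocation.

Comments. Allocation has to allow for a gap between receiving an intervention and responding to it. If different kinds of response go into one score, the interesting kind can be diluted or cancelled. Eye researchers face this in rats recently deprived of tear glands, where fewer blinks during a touch are masked by extra blinks on release unless the two are counted apart.

Grouping by genotype would similarly merge mice that have regained a youthful thymus with mice that still have an old one. Protection would be understated and could be missed altogether.

The evidence is limited, but expect only about a third to regrow. The cause is unknown, and reporter expression is just as good in nonresponders. Thymus size at necropsy is also unreliable, because infection shrinks the organ within days. Please add these steps.

1. Induce at least 24 transgenics, with a margin for chance and deaths.
2. Scan separate, unchallenged young, aged and induced mice by ultrasound over the upper chest, at about 40 MHz and 6–8 mm depth. Regress thymic cell counts on volume and fix a cutoff.
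3. Scan all experimental mice shortly before infection, and record their classification then.
4. Analyse enlarged transgenics, unenlarged transgenics, doxycycline-treated littermates and young controls separately. Include the response fraction and pooled genotype result.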